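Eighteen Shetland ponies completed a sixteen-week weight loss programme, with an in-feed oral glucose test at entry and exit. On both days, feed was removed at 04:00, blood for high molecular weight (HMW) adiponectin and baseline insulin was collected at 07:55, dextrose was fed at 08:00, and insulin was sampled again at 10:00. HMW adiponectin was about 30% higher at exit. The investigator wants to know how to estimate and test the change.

Each measured HMW concentration is the pony's resting level, R, plus any short-term rise, G, caused by a glucose meal already eaten. Two hours into an in-feed test, G is often 20–50% of R, even though total adiponectin appears stable. Subtracting one visit from the other gives:

Measured change = (R at exit − R at entry) + (G at exit − G at entry).

The second bracket causes trouble when either adiponectin sample follows the dextrose, because it can imitate or conceal a change in the resting level.

Here, both samples were collected five minutes before the meal, after nearly four hours without feed. G is therefore zero at both visits, and the measured change estimates the resting change directly. The 10:00 blood supplied only insulin.

The ordinary paired analysis follows. Subtract each pony's entry value from its exit value, report the median difference with a confidence interval, and apply a Wilcoxon signed-rank test. The 30% increase can be read as a change in resting HMW adiponectin over the programme, with no resampling needed.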